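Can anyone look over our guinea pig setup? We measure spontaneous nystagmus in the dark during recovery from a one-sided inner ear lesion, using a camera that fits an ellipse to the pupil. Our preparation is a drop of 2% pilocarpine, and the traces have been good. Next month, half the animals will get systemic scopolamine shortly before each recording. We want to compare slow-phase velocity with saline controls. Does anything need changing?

Yes, change the drops for both groups. Scopolamine reaches the iris and blocks the muscarinic receptors your pilocarpine acts on. The pupil may then stay so large that the lids hide its edge and spoil your ellipse fit. Swapping to carbachol would leave you aiming at the same blocked target.

Keep the pilocarpine, and add brimonidine 0.2%/timolol 0.5% to the filmed eye. Brimonidine stimulates alpha-2 receptors and turns down the sympathetic drive that pulls the pupil open. Use both products at every recording, controls and baselines included, or your groups will differ in eye medication as well as injection.

This is borrowed from reported experience in mice, so you must check it in guinea pigs. Try brimonidine/timolol at injection and pilocarpine five minutes afterwards, remove any overflow, and film in darkness about 15 minutes later. Settle on the least that works throughout a session, and account for pupil diameter when calibrating.

Also monitor alertness, temperature and heart rate. Sedation could weaken nystagmus and resemble recovery, so compare the combination against your old preparation in saline animals.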